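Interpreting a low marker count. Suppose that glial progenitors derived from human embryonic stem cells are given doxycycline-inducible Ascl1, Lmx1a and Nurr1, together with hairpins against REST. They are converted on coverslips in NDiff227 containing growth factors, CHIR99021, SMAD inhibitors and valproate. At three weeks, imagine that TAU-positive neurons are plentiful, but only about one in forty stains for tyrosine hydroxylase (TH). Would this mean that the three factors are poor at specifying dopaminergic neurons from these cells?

It would not, because a few percent is what this medium yields even with capable factors. The same cells give a TH fraction roughly ten or more times higher in B27/Neurobasal without the small-molecule cocktail. Total neuron yield is similar, so abundant TAU staining is no assurance that the medium suits the subtype.

Within B27/Neurobasal, the cocktail lowers the TH fraction chiefly through CHIR99021. The base also contributes, and the full gain requires changing both.

Supply 2 µg/mL doxycycline continuously from day 1. On day 3, change to Neurobasal containing B27 without vitamin A (1:50), non-essential amino acids (1:100), L-glutamine (1:100) and penicillin-streptomycin (1:500). Supplement it with 2 µM LM22A4, 2 ng/mL GDNF, 10 ng/mL NT3 and 0.5 mM dibutyryl-cAMP. Leave out CHIR99021, the SMAD inhibitors and valproate.

About a third of the neurons should express TH by day 21, although midbrain identity needs separate evidence. Before judging or replacing the factors, divide one transduced batch between the two media and count both TH and TAU in each well.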